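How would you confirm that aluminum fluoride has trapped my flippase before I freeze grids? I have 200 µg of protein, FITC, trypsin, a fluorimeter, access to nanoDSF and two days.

I'd use nanoDSF, backed up by limited trypsinolysis. Together they need about 50 µg, leaving most for grids. Skip FITC, since aluminum fluoride can quench it on a labeled pump, apparently nonspecifically. That may not happen on your flippase, but you couldn't read a drop as trapping without first testing the complete mixture on free dye and denatured labeled protein.

- On day one, compare untreated protein, fluoride alone, aluminum alone and both together. Use 5 mM NaF and 1 mM AlCl3 in grid buffer containing 5 mM MgCl2, and incubate for an hour on ice. Run duplicate 10 µL capillaries at 0.2 mg/mL and 1 °C per minute. Stabilization by a few degrees beyond the controls supports trapping, although fluoride alone may also stabilize by forming magnesium fluoride.
- On the second morning, digest 2 µg samples with trypsin at 1:50 by weight for 0, 5 and 30 minutes at room temperature. Stop with PMSF and look for protected fragments on a gel, without boiling the samples.

If neither changes, check that the pH is near 7 and remove chelators and phosphate. Then add transport lipid to favor the occluded E2 state, or 1 mM ADP if you want E1. An autoinhibited flippase may also need its activator. Beryllium fluoride is a good fallback if E2P would suit you.

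If you can borrow phosphate assay reagents, near-complete ATPase inhibition is your best evidence that most active molecules are trapped. Otherwise, a clear result in either test justifies freezing, with aluminum fluoride kept present throughout.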